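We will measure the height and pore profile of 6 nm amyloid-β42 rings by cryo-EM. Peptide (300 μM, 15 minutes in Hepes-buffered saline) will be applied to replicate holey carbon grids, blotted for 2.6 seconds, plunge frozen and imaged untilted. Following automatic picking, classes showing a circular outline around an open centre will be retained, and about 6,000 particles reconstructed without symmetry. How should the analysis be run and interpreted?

Blotting does more than remove liquid: it leaves a thin film in which amphipathic amyloid-β repeatedly meets the air–water interface and may adopt a preferred orientation. Class selection also does more than remove junk. A ring shows a circular outline and open centre only when viewed nearly along its pore, so this rule discards side views, which resemble bars or paired densities, even if the ice contains plenty.

Untilted imaging then supplies almost no information along the pore axis. Height and pore profile depend on exactly that information, and neither more grids nor omitting symmetry restores it. The map will probably be smeared axially, with its height and any constriction governed largely by the starting model and mask. Half-maps can agree because both lack the same views.

As planned, the data support only projected outer and pore diameters. To measure height and profile, pick without a ring template, retain plausible side and oblique classes, and collect at about 40° tilt, or use tomography to help establish that side views belong to the rings. Such small particles will give weak contrast and probably require far more than 6,000 images. Report axial dimensions only if angular coverage and directional resolution support them.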